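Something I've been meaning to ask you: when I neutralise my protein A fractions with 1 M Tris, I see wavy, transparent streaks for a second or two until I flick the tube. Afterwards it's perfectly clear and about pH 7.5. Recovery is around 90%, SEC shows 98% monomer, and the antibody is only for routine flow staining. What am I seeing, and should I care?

You're seeing schlieren, and they're harmless. The 1 M Tris is denser than your eluate and has a higher refractive index, so light bends where the two liquids meet until they mix. It's the same effect as syrup swirling into water.

Precipitated antibody would look milky or form flecks, whereas your streaks are transparent and vanish with a flick. With a final pH of 7.5, 90% recovery and 98% monomer, your prep is in very good shape for flow staining.

Carry on as you are. If you don't already, you can put the Tris in the collection tubes beforehand and flick each as it fills, which saves a step and shortens the antibody's time in acid.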